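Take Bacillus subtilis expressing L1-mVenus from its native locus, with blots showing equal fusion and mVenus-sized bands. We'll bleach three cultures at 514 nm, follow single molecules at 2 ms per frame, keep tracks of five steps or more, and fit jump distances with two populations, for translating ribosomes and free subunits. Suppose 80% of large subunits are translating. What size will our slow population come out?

I start with the blot, because equal bands mean roughly one free mVenus for every intact fusion, assuming cleavage happened in the cells. Bleaching thins both alike. Of 100 fluorescent molecules, about 40 would then be on translating ribosomes, 10 on free subunits and 50 on neither.

Could free mVenus move too fast to be tracked? At roughly 5–10 µm²/s, it jumps about 200–280 nm in 2 ms, and five steps take only 10 ms. It is confined in a cell under a micrometre wide, so much of it stays near focus. Blur and the linking radius will lose some tracks, but restoring a nearly pure ribosomal sample would require losing over 90%, which is unlikely at this speed.

Then I ask what the fit can separate. Translating ribosomes at roughly 0.05 µm²/s move about 20 nm per frame, and free subunits at roughly 0.4 µm²/s move about 55 nm. A localisation error of 30 nm per axis adds about 60 nm in quadrature, making their apparent jumps about 65 and 80 nm. These are much closer to each other than to free mVenus, so a two-population fit will mostly put both ribosomal states in the slow component and spend the fast one on mVenus.

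I expect a slow population of roughly 50–60%, well below 80%, rising towards two-thirds if half the free mVenus jumps are lost. Even perfect separation of translating ribosomes would give only 40% with equal detection. The fitted number will mainly reflect how much label remains on ribosomes. I would use a fusion that stays intact, or measure an mVenus-only strain and fix its behaviour as a third component, adding 20–30 ms intervals to separate the ribosomal states. The translating fraction is then the slow population divided by the two ribosomal populations together.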